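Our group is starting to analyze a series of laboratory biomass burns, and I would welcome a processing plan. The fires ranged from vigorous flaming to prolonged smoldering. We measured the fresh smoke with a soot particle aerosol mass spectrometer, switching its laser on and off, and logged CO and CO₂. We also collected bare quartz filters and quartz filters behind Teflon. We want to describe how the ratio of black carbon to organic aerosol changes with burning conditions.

The decision that matters most is to assign only C₁⁺ through C₄⁺ to black carbon (BC), in every burn. During smoldering, C₅⁺ and heavier ions can account for around 90% of the cluster signal, most likely because the 1064 nm laser chars organic aerosol (OA). Including them could raise your smoldering BC tenfold and flatten the trend you want to describe. The common five-ion sum is unsafe too, since C₅⁺ leads the excess. These ions really form inside the instrument, so neither sharper fitting nor laser-off subtraction removes them.

1. Fit the series up to C₂₅⁺ at high resolution, resolving C₅⁺ from C₂H₄O₂⁺ at m/z 60.

2. Take the carbon ions at m/z 12, 24, 36 and 48 for BC. Organics interfere at C₁⁺, so estimate it as C₃⁺ times the calibrant's C₁⁺/C₃⁺ ratio.

3. Reprocess your calibration with those four ions to obtain the relative ionization efficiency (RIE). With nitrate-equivalent signals and collection efficiency CE, compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE).

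4. Form BC/OA entirely from matching laser-on intervals. OA can read about a third higher with the laser on, so a laser-off denominator would inflate the ratio.

5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against modified combustion efficiency, ΔCO₂/(ΔCO₂ + ΔCO). Values nearing 0.9 with a strong C₅⁺ peak point to the artifact.

6. Have the filters analyzed thermal-optically for elemental carbon (EC) and organic carbon (OC), and subtract the OC found behind Teflon. Compare both four-ion and all-ion BC/OA with EC/(1.8 × OC), replacing 1.8 with your measured OA/OC if possible. Both should agree reasonably for flaming, but expect only the four-ion version to hold for smoldering.

That last step matters because the evidence is narrow, charring is unproven, and only the ratio has been validated, rather than absolute mass. Check separately before applying the cutoff to fullerene-rich soot, whose large clusters are real.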